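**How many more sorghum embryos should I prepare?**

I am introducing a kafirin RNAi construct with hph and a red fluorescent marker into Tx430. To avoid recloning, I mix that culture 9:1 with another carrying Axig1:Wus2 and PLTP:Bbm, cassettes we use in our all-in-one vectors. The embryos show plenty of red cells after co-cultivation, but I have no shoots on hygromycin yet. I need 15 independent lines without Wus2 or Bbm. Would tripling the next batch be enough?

**Best answer**

Change the morphogene vector before you dissect anything else. You want PLTP driving Wus2 as well as Bbm.

In your all-in-one vectors, WUS protein is made inside the cell that becomes the plant, so weak Axig1 expression is enough. With two cultures, it has to reach adjacent cells that took up only the RNAi construct. Axig1 probably makes too little for that, and tripling a yield near zero will not help. Your red cells show only that DNA arrived.

Keep the 9:1 mixture, with both cultures at OD550 0.7, and select on 20 mg/L hygromycin. Screen by PCR, discarding escapes and morphogene carriers. The carriers may be a third to a half of your trait-positive plants. Check junctions before counting shoots from one embryo as separate lines.

With the new vector, budget on roughly one usable event per ten embryos. That gives 15 ÷ 0.10 = 150 embryos, or 300 with a twofold margin.

The promoter explanation is likely but unproven, so run a few plates with the old vector alongside if you want to check it.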